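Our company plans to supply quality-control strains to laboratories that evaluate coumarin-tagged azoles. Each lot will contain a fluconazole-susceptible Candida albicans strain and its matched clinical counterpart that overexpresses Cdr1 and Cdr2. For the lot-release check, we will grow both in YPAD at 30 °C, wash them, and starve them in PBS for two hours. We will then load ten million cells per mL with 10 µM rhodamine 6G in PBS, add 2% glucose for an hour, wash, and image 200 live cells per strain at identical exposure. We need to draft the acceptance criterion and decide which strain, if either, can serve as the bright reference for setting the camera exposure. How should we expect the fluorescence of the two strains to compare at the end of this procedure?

Rhodamine 6G is a substrate of Cdr1 and Cdr2, so I start by expecting the overexpressing strain to be dimmer. That depends on the pumps having energy at the right point.

Starvation in PBS lowers ATP, allowing both strains to load. If imaging happened then, they might look similar. But an hour in 2% glucose should restore ATP-driven export. Incomplete starvation would only let the overexpressor start pumping earlier, favouring the same ordering.

The dye apparently remains in the medium during that hour, so could it simply re-enter? It will, but faster export against continuing influx still gives a lower intracellular level. Glucose also supports the membrane potentials that draw this cation inward, which should help keep the susceptible strain bright. A mitochondrial difference could affect the contrast, but nothing stated suggests one in this matched pair.

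Next I consider where the exported dye ends up. A supernatant assay would show more signal from the resistant strain, but your wash discards that fraction and you image what remains in the cells. Dead cells could stain brightly regardless of pumps, but you score live ones. Self-quenching might compress the difference, though I see little reason to expect a reversal. The coumarin-tagged azoles never enter this test, so their behaviour doesn't bear on it.

I therefore expect, with high confidence, that the susceptible strain will be clearly brighter, and I would use it as the bright reference, setting exposure just below saturation. The acceptance criterion should require a lower background-subtracted median cell intensity in the Cdr1/Cdr2 strain at that same exposure. I can't predict the fold difference reliably, so set the numerical limit for the resistant-to-susceptible ratio from several independent runs of qualified stocks.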